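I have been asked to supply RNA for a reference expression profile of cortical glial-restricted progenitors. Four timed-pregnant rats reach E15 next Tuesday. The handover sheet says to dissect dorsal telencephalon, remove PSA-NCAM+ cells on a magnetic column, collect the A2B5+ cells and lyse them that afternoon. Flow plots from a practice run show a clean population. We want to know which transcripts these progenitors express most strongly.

Those plots only tell me that I collected the markers I selected for. In this tissue, postmitotic neurons are also A2B5+/PSA-NCAM−, and I should expect them to be nearly four fifths of my tube. Tuesday's lysate would be mainly neuronal, and another column would keep the same cells.

I need a week of culture, since the neurons attach weakly and survive poorly in progenitor medium. After sorting, I will stain an aliquot for βIII-tubulin and multiply the negative fraction by my cell count to estimate progenitor yield. The rest goes onto fibronectin/laminin at 37°C, in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. I will passage twice over about seven days, throwing away whatever floats.

The evidence for this is limited, so I will check a sister well before rinsing and lysing. No βIII-tubulin+ cells among 300 would put neurons below about 1%; otherwise I will consider another passage. All four litters need the same schedule, and I will label the profile culture-expanded, because expression may shift during that week.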